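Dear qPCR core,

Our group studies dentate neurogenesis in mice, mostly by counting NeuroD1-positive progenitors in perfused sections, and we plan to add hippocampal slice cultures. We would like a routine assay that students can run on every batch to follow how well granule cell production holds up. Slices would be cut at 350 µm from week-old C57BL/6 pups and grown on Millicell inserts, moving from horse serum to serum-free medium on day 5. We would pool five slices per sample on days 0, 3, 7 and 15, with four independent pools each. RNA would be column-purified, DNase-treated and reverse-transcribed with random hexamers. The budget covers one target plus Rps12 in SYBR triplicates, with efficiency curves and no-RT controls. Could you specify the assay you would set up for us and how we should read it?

Neurod1 is the tempting target because it matches your histology, so I should check whether it means the same thing in a homogenate. In sections, you identify progenitors by strong nuclear staining and position. RNA extraction discards both. Neurod1 transcripts also occur in differentiated granule cells and hippocampal pyramidal neurons, which greatly outnumber progenitors. The signal could therefore hold steady while production collapses, or fall because established neurons die.

Would Dcx do better? In tissue from week-old pups, many neurons are still immature, so a decline would mix their maturation with reduced production. Prox1 persists in mature granule cells and mainly reflects the accumulated population. Mki67 would include the glia that divide after slicing. Eomes, which encodes Tbr2, is a closer fit because it is expressed briefly in intermediate progenitors and switches off as their descendants mature.

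Its lower abundance is a possible difficulty, but five pooled slices should provide enough RNA, and your efficiency curves will show the usable range. DNase treatment and no-RT controls address genomic contamination. Rps12 is a reasonable loading reference, although glial growth and neuronal loss can shift any whole-slice ratio. Dentate neurogenesis also declines naturally at this age, and the medium changes on day 5, so a fall from day 0 would not by itself identify a bad batch.

I would set up an intron-spanning Eomes SYBR assay with a single verified product, normalised to Rps12 with efficiency correction and expressed relative to day 0. Read it as an index of the neurogenic progenitor pool, comparing batches at matching culture days. As one precaution before routine use, compare that time course with EdU-labelled, Prox1-positive cell counts in sister slices, since progenitors can persist without yielding surviving neurons. I am confident that bulk Neurod1 risks giving false reassurance, and moderately confident that Eomes will track production well enough for routine monitoring.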